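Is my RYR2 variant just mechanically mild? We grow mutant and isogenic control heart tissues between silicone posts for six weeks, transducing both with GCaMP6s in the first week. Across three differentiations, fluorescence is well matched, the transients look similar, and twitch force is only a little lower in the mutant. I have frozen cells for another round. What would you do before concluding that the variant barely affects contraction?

I would measure force in tissues that have never expressed GCaMP. The sensor binds Ca²⁺ throughout culture, which can ease Ca²⁺-driven damage in mutants while impairing controls. Equal brightness and reproducible batches cannot cancel an effect that differs by genotype. For now, your deficit applies only to sensor-expressing tissue and could be much too small.

1. Divide each line into untransduced, empty-vector and GCaMP6s groups, initially eight tissues apiece. Use equal viral doses and repeat in independent differentiations.
2. Measure post deflection at the same age, pacing rate and external Ca²⁺. Within each group, compute R = mean mutant force / mean control force. The variant's cost is 1 − R in untransduced tissue. This is the result that matters most.
3. Check empty vector against untransduced for delivery effects. Next compute I = R(sensor) / R(empty vector), which exceeds one when the sensor masks disease. Get its confidence interval from the genotype-by-vector term in a model of log force that accounts for batch. Pool only if that interval rules out meaningful distortion.
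4. Plot absolute forces to see whether mutants improved, controls declined, or both.
5. Regard your GCaMP traces as possibly rescued, and cross-check sensor-free cells briefly loaded with Fura-2. The dye also buffers, but avoids weeks of exposure. Include time to 80% decay, which can lengthen even when amplitude and decay constant look normal.
6. If mutants improve, try an unrelated buffer such as parvalbumin. Confirm its location, since nuclear accumulation may limit its effect on force. Assay phosphorylated AMPK, phosphorylated pyruvate dehydrogenase and BiP transcripts.

Support for this rescue comes from a single phospholamban patient background with GCaMP6f, and the local Ca²⁺ mechanism is inferred. Your combination could show no bias or the reverse. Once you exclude a meaningful interaction, you can drop the extra groups.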